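"Specific" only means that nothing else responded among the things somebody tried. I have met this twice in today's reading.

A genetic reporter used to count mouse innate lymphoid cells also labels T cells. Excluding cells with the T cell receptor ought to fix that, but T cells displaying little receptor slip through and can outnumber the intended population.

An antibody against myosin light chain bearing two phosphates also binds a mutant bearing just one. It probably seems selective in normal cells because that particular phosphate rarely occurs alone there. The mechanisms differ, but each test admits something its users hadn't allowed for.

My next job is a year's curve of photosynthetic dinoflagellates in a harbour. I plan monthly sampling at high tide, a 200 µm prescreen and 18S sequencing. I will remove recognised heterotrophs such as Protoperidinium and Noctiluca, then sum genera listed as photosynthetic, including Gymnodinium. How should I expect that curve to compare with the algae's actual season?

My removal list resembles the receptor exclusion, since it catches only heterotrophs that declare themselves. An uncultured grazer assigned to Gymnodinium would be my mutant protein, an unforeseen form receiving the familiar label. I suspect the curve will overstate phototrophs and may add peaks. Freshwater cryptophytes offer a tentative precedent: removing CRY1 and Goniomonas apparently leaves abundant aplastidic cells under photosynthetic names.

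Only looking will settle it for dinoflagellates. I'll fix cells from every DNA bottle, identify dinoflagellates by form and DAPI-stained nuclei, and score each for chloroplast fluorescence, taking care over ingested prey. A known phototroph will go through the same processing. My photosynthetic curve will be plastid-bearing cells per millilitre, with aplastidic cells and reads drawn as separate series.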